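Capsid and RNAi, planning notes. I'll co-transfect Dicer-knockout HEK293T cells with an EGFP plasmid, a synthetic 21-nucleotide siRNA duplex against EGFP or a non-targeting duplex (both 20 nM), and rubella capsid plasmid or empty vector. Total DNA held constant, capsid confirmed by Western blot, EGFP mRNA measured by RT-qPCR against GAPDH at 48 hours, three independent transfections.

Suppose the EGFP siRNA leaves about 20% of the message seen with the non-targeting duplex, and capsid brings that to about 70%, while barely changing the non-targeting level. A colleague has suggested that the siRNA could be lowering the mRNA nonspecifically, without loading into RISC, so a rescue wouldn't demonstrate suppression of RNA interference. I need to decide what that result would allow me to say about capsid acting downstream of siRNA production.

Let's ask what a nonspecific effect would have to do. It would need to remove 80% of EGFP message relative to GAPDH, while a similar duplex at the same dose did not. Transfection stress and general responses to duplex RNA are shared by our non-targeting control. Sequence-dependent immune stimulation exists, but a 21-nucleotide duplex at 20 nM is a weak trigger in HEK293T cells. RISC cleavage readily gives this knockdown, and mammalian Ago2 can load synthetic duplexes without Dicer, so our colleague's alternative is unlikely.

Could capsid simply raise reporter expression? We would need a 3.5-fold increase, and we would see it with the non-targeting duplex too. That level barely moves.

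So we can say that capsid suppresses siRNA-mediated silencing, cutting knockdown from about 80% to 30%. Because we supplied finished siRNA to cells lacking Dicer, this activity lies downstream of siRNA production. We cannot yet say whether capsid sequesters the duplex, blocks loading or inhibits loaded RISC, nor whether it can also inhibit dicing, but our conclusion needs none of those distinctions.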